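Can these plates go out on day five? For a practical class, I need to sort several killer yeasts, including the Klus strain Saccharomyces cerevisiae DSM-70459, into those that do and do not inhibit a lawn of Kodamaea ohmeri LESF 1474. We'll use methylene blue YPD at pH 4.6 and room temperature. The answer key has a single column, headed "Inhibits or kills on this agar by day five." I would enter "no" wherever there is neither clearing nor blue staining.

Yes, they can. Longer incubation matters when a blank plate is going to be called "no response of any kind." Your Klus strain does give that lawn a late white halo enriched in elongated cells, without detectable killing, and a five-day reading misses it. But your column asks only about inhibition or killing by day five, which is exactly what clearing and staining show. A later halo would not alter a single answer. Score the zones as planned, fill in the key and discard the plates.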